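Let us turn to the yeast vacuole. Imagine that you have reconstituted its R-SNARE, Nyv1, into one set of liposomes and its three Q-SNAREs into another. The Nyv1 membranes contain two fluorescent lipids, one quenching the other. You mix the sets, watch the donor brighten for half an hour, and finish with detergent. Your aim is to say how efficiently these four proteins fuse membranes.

Reading efficiency straight off that curve would credit the SNAREs with an amplitude that may partly reflect your labeling choice. With vacuolar SNAREs, as with neuronal ones, dequenching can depend on which partner holds the dyes. So also label the Q-SNARE liposomes and mix them with unlabeled Nyv1 liposomes. Match lipid concentration, size, protein incorporation and dye spectra, and run both arrangements together from independent preparations. Report each. If they disagree beyond preparation variability, neither value nor their average gives fusion efficiency. Even agreement still needs content mixing and calibration.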